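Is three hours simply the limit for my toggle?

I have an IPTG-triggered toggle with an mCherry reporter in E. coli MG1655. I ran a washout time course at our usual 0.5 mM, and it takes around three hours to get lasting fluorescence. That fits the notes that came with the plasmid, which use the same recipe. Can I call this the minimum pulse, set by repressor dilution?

Times like yours arise when a dose chosen for continuous induction is reused for pulses. It may inactivate LacI only partly, and matching notes that use the same dose cannot establish a dilution limit. Fivefold more IPTG can sometimes turn hours into about thirty minutes, though your circuit needs its own test. Try 0.5, 1.25, 2.5 and 5 mM, each for 15, 30, 60 and 180 minutes. Wash twice, allow several doublings, and score the fraction on. Keep raising the dose until gains stop or growth suffers, then quote each minimum with its concentration.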